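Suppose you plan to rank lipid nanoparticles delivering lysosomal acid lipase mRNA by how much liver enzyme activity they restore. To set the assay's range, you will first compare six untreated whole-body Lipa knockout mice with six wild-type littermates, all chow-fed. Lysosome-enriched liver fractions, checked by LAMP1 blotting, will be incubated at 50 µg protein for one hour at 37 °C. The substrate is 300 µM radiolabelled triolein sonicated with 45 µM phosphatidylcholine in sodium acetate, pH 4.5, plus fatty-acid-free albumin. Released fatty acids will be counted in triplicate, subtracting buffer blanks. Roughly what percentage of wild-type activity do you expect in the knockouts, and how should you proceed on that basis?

A whole-body knockout has no functional lysosomal acid lipase (LAL), which suggests activity near zero. However, the assay counts fatty acid released by any enzyme, so the percentage depends on how strongly these conditions favour LAL.

Acetate at pH 4.5 suits LAL and suppresses neutral lipases without necessarily silencing them. LAMP1 blotting shows that lysosomes are present, but does not exclude other hydrolases, and buffer blanks remove only background that is independent of tissue. Albumin binds released fatty acids in both genotypes and is of little concern. Knockout liver also contains abundant macrophages, which could add unrelated activity, and stored lipid, which could dilute the label and lower apparent activity.

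The phosphatidylcholine matters more than its role as an emulsifier suggests, because it forms the surface on which the enzymes must work. LAL is stimulated by negatively charged lipids, and its classical assays commonly include anionic phospholipid, bile salt or other detergent. A purely zwitterionic coat supplies none of these. It may therefore support LAL poorly while leaving triolein available to other lipases. The wild-type signal would then shrink, making the LAL-independent share large even though the knockout is complete.

Substantial residual activity is consequently plausible, perhaps around half of wild type and possibly more. That figure is a mechanistic guess, since the stated conditions cannot fix it. A floor that high would compress the range available for ranking nanoparticles, and it could shift as treatment clears lipid and macrophages. Triplicates would solve neither problem.

The risk of a narrow, poorly specific window is high enough to settle before dosing any animals. Run the twelve-mouse comparison with and without the LAL inhibitor Lalistat 2, and use inhibitor-sensitive activity for ranking only if it is strong in wild types and near zero in knockouts. Otherwise, reformulate the substrate with anionic phospholipid and detergent until that separation is achieved.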